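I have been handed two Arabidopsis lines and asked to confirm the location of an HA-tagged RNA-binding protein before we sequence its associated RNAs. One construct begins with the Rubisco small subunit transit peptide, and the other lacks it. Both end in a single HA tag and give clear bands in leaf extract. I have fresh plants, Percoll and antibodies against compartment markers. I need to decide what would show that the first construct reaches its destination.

The amount of a fusion in a purified organelle reflects survival and retention as well as import. I remember that this matters for HA-tagged proteins sent to plant peroxisomes, which can deliver RNA while barely showing on a blot of the organelles. There I would load extra protein and judge import by targeting-dependent cargo.

This construct, however, has a Rubisco transit peptide, so its destination is the chloroplast stroma. Peroxisomes are not involved, and HA fusions are routinely detected in chloroplasts. I can use the ordinary protein test.

I will isolate intact chloroplasts from both lines on Percoll and run equal protein loads beside total extracts. I will probe for HA, a stromal marker and a cytosolic marker. I expect the targeted protein to follow the stromal marker and run at its mature size after transit peptide cleavage, while the control should be depleted. Thermolysin treatment, with and without detergent, will show whether it is enclosed. If the chloroplasts are intact and the band is missing, I will troubleshoot import.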